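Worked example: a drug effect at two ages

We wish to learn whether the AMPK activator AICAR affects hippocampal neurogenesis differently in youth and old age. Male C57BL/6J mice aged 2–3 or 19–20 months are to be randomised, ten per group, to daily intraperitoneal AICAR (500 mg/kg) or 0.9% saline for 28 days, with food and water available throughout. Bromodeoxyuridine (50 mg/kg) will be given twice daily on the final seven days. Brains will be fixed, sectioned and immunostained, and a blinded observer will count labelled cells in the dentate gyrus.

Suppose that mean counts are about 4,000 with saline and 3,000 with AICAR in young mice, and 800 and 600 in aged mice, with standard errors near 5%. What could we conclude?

The comparison depends first on its scale. AICAR lowers the count by 1,000 cells in young mice and 200 in aged mice, and an analysis of raw counts would probably show an age-by-treatment interaction. However, aged mice start with a fifth as many labelled cells, and the treated-to-control ratio is 0.75 at both ages. For a drug acting on the division or survival of an existing pool, the proportional comparison is the more informative one.

With standard errors near 5% on each mean, each ratio has an error of about 7%, giving a rough 95% interval of 0.65 to 0.87. The ratio of the two effects is 1.0, with a rough interval of 0.8 to 1.2. Modest age differences therefore remain possible.

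Four weeks of AICAR might alter weight, feeding or activity, each of which can influence cell production. In randomised animals, such changes would be consequences of treatment, so they would bear on the mechanism without invalidating the overall effect. To conceal an age difference, they would have to be substantial and offset it almost exactly. With free access to food and no running regimen described, there is little reason to expect that, although weights are worth recording.

Labelling during the final week mainly captures proliferation and early survival. Most labelled cells in the neurogenic zone should belong to the neuronal lineage, but the counts do not establish how many become mature neurons.

The supported conclusion is that AICAR reduces newly labelled dentate gyrus cells by about 25% at both ages, while ageing itself reduces them by about 80%. There is no evidence that proportional sensitivity differs with age. The interaction should be tested on log counts or with a negative binomial model, and a claim about new neurons would need doublecortin co-labelling or a longer chase with NeuN.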